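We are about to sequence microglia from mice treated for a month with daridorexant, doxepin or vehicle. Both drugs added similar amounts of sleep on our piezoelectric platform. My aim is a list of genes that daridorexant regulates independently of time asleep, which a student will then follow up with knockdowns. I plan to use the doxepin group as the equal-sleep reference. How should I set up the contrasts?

Your contrast cancels time asleep only if the reference group truly slept as much, and the platform cannot establish that. It reads stillness and steady breathing, which also occur in awake mice sedated by doxepin. Ordinary sleep-responsive genes could therefore fill your list. Using piezo sleep as a covariate would carry the same error into the model.

Before choosing knockdown targets, run a separate, comparable group with simultaneous EEG/EMG and piezo recording under vehicle and both drugs, copying your doses and schedule. Tabulate hourly wake, NREM and REM, then summarize each lighting phase. Calculate each treatment's overcount as piezo minus EEG sleep. Deduct the drug's overcount in excess of vehicle's from its apparent gain.

Next, put confidence intervals on the between-drug differences in EEG total and NREM sleep. If they rule out gaps that are sizable relative to the gain, run daridorexant versus doxepin, using the vehicle contrasts to see which drug moved each gene. Describe the hits as unexplained by duration alone, since sleep depth could still contribute.

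If the match fails, retune the doses by EEG for a new cohort, or label the existing hits as drug differences that may reflect unequal sleep.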